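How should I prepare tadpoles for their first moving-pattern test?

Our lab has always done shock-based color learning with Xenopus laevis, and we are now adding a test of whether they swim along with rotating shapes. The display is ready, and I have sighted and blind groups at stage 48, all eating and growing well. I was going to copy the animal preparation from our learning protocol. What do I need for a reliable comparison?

Stop feeding both groups about 24 hours before the test. Move them to clean medium when the last meal ends, since they feed on suspended particles, and offer nothing that morning or in the test dish.

Your learning protocol should supply food before and during training because hungry tadpoles learn poorly. Copied here, it would leave many too satiated to swim. The following rate equals the proportion you can score times the proportion of those going with the pattern, so motionless sighted animals erase the gap between your groups. Leaving them out sacrifices sample size.

Score direction after 15 minutes of rotation each way, average the two following rates, and then feed promptly. Keep a separate count of still animals. If the sighted group does badly, look at that count and for uneaten food first.

The optimal fasting time has not been established, so begin with a small batch at 24 hours and verify that most are swimming and none look unwell.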